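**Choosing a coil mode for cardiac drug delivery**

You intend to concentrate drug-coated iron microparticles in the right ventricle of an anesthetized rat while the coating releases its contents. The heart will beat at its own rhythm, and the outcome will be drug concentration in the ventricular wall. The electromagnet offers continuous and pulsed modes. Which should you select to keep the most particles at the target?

Use continuous mode. Long intervals without a field matter when loose particles must trigger heartbeats: in rats paced at 5 Hz, a quarter-strength holding current or very short gaps nearly eliminates capture. Here the heart supplies its own beats, so those intervals would merely let blood carry the drug carriers away.

Center the magnet over the ventricle, energize it before injecting, and monitor coil temperature. If retention is poor, check particle load, magnet position and field strength. Leave the field on throughout the release period.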